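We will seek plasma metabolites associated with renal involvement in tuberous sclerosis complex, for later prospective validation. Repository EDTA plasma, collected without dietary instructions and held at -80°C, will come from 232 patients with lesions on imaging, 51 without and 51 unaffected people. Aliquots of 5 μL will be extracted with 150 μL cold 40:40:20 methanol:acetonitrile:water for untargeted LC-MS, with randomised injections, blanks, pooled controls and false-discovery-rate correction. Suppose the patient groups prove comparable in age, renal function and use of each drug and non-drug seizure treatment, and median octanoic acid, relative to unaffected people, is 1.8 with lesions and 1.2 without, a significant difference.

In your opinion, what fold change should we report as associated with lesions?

Both of your patient groups have tuberous sclerosis, so the comparison that isolates lesions is between them. The 1.8 includes whatever accompanies the disease and its treatment generally. Since both medians share a reference, dividing one by the other cancels it, provided nothing between patient and peak treats the groups differently.

Octanoate enters plasma from food and fatty acid metabolism and is quickly oxidised by the liver. Medium-chain triglycerides in a ketogenic diet could easily produce a difference this large, but your groups are comparable in non-drug seizure treatment, which removes that explanation. Ordinary meals and fasting add scatter, but would have to differ systematically by lesion status to shift the ratio, and nothing here suggests that.

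In the tube, lipolysis can release some octanoate before freezing, though little changes at -80°C. Your thirtyfold excess of solvent should free it from albumin and leave little in the pellet. Some could evaporate if you dry the extracts, but proportional losses cancel. Background octanoate from plastics and solvents matters more with only 5 μL of plasma, although a shared background would shrink the ratio, and your blanks will show whether it is appreciable.

At the detector, valproate has the same formula and exact mass as octanoic acid, so it could be counted in the same feature if they co-elute. However, its use is balanced, and therapeutic concentrations are so far above normal octanoate that you would expect enormous signals in users. That is an unlikely source of this modest difference, and retention times against both standards will settle the identity.

I would report 1.8/1.2 = 1.5-fold, meaning a median octanoic acid signal about 50% higher in patients with renal lesions than in those without. Give the confidence interval and adjusted significance from that direct comparison, with 1.8 and 1.2 as context, and take it forward as an association for prospective validation.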